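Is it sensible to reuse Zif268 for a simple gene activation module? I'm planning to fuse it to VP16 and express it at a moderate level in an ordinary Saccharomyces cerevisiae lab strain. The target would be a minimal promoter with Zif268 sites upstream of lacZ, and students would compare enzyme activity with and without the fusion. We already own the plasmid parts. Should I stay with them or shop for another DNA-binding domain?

Your parts suit the job. Zif268 causes serious trouble in this yeast when it carries Tup1 or the Sin3 C-terminus. Those repressors can cripple growth, with accidental silencing of needed genes the likeliest explanation, and they should be built on TetR. Your fusion partner is VP16, an activation domain, and Zif268–VP16 at moderate expression activates its target without an evident growth defect. A different binding domain would cost you new cloning and new promoter sites for no benefit. Assemble Zif268–VP16 and go ahead with the class assay.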